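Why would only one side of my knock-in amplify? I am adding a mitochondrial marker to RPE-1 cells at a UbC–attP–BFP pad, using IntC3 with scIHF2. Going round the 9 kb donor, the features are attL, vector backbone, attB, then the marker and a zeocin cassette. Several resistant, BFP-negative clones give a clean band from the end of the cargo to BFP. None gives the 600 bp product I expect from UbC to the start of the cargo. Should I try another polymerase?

**Best answer:** Try a reverse primer in the backbone first, close to attL and pointing toward it. Your UbC primer is probably a whole backbone away from its current partner. On donors with both sites, IntC3 mostly chooses attL over attB and leaves the plasmid complete. Trace your circle starting from attL and you get UbC, attP, backbone, attB, cargo, attL, BFP, which explains both of your results.

Since that preference has only been characterised in a narrow setting, keep the other possibilities in the same run. Your 600 bp product plus a backbone-to-BFP product would mean the plasmid entered at attB. The 600 bp product plus your current band would mean it entered after losing the backbone. Zeocin resistance and BFP loss fit all three.

Once UbC-to-backbone works, subclone and sequence the two ends, expecting attP upstream and attL downstream. Confirm the middle by PCR, and check for extra copies on a Southern whose fragment includes genomic flank.

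Should you need attB entry, leave attL out of the next donor. Removing the backbone requires its own verified excision step.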